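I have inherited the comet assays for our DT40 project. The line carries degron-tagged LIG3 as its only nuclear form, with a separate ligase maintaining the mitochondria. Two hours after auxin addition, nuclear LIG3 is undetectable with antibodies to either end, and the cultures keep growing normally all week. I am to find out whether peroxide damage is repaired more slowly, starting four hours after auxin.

Can I trust this start time? After gene deletion, a LIG3 band can outlast activity, and waiting for it to fade runs into apoptosis. Then I would time things by plasmid joining in extracts. Here the protein itself is destroyed, the band is already gone, and the cells stay healthy, so four hours is reasonable. I will compare comet tail recovery with and without auxin as planned. Since LIG3 findings differ between labs, I will check my own batch with the routine blot and viability count.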